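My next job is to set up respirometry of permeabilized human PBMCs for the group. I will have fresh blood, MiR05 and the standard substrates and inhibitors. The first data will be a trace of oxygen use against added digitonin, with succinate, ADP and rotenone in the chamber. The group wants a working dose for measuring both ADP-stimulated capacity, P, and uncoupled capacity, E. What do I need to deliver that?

I expect a trace that rises and then falls, and it will be tempting to circle the maximum. But there is some evidence, not yet much, that this dose is too high for PBMCs. The trace cannot tell me, because the error appears when I compare E with P. Underdosing leaves P lower, overdosing leaves E lower, and a big overdose drags down both. Nobody knows how the extra digitonin reduces E.

So the trace only gives me a bracket. Without ADP I would get a lower peak dose and no biphasic shape, but I would still have to test that dose.

First I need sound material. I will use 5 million cells/mL, since most per-cell rates come out low at 1 million. I will isolate and run promptly, on the schedule the real samples will follow. Leaving blood on the bench for a day costs P, and refrigerated samples also lose capacity by two days.

Then comes the essential experiment, in which one healthy sample goes through full runs at my candidate and at something lower. I can start within 3–6 µg/million cells. I should not simply default to 6, where roughly one sample in three will have E over 20% below P.

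I will add digitonin alongside pyruvate and malate and wait about 15 minutes. ADP, glutamate and succinate will give me P. Then I will add 1 µg/mL oligomycin and titrate FCCP to get E.

I am assuming that healthy cells have equal capacities, so I will flag either ratio under 0.8 and inspect the raw rates as well. If E trails badly whatever the dose, I will first try oligomycin at no more than 50 nM and check whether I overshot FCCP. That change would mean verifying the dose range again. Flagged donors will get repeats at nearby doses, and I will allow that a remaining gap may be real.

If less digitonin brings back E or both rates, I go down. If P trails badly, I try more. I will hand over the dose where the two are nearest and both remain high.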